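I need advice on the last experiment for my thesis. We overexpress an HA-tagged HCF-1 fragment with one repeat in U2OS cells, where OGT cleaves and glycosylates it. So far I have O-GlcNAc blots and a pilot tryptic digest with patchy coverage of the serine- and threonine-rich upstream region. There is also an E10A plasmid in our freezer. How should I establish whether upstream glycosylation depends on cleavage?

The choice of uncleavable construct matters most, and E10A could give you a false yes. Glutamate 10 weakens binding to OGT loaded with UDP-GlcNAc. Replacing it, even conservatively, creates a tighter site that cannot be cut. This probably sequesters OGT, reducing upstream glycosylation whether or not cleavage has a role.

1. Build your main control by changing repeat threonines 17, 19, 21 and 22 to alanine while retaining glutamate 10. This stops docking at the repeat, but the upstream region still recruits OGT.

2. Remove the entire repeat in another construct for confirmation. Carry E10A along only as a comparison for trapping.

3. Sort out coverage before ordering anything. If you need extra lysines for usable tryptic peptides, put them in every construct, and verify that they change neither cleavage nor overall glycosylation.

4. Blot to confirm that the mutants are uncut. Compare their OGT binding in the presence of UDP-GlcNAc, since leaving it out or using UDP hides E10A's tighter binding.

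5. Run wild-type precursor and product separately by LC-MS/MS, alongside the mutants. For the same upstream peptide, calculate glycoform fraction = that form's signal / summed signal of all forms, including the unmodified one.

6. Read the distributions together. Agreement among docking mutant, deletion, precursor and product argues that cleavage has little effect. A fall in E10A alone is a mutation artifact. A shift shared by the docking mutant and deletion could reflect lost cleavage or lost recruitment, and these constructs cannot separate the two.

The supporting evidence is thin, resting mainly on one peptide from overexpressed fragments, and trapping in cells is inferred. The size of the decrease is uncertain, so judge it against your own replicate variation. Test again before extending your conclusion to full-length HCF-1.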